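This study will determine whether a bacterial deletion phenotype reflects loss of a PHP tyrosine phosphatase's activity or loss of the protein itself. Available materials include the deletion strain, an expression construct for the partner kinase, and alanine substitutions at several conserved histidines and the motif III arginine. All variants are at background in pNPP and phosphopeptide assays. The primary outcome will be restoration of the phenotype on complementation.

Only variants inactive on the partner kinase will enter the primary analysis. Histidine substitutions can abolish turnover of artificial substrates while sparing kinase dephosphorylation, making catalytic rescue look like scaffolding. Because support for this is narrow, every variant will be classified by direct measurement.

Reactions will contain 5 µg each of phosphatase and autophosphorylated kinase domain in 50 µl with 1 mM manganese chloride at pH 8, and will run for two hours at 37°C. Conditions will be optimized on wild type, with no-enzyme and EDTA controls.

The fraction remaining will be the immunoblot ratio of phosphotyrosine to total kinase, divided by the corresponding no-enzyme ratio. Eligibility requires a value near one. The arginine variant will be preferred if eligible, and its folding, cellular abundance, and effect on cellular kinase phosphorylation will be assessed.

Provided wild type complements, failure of an eligible, intact variant will indicate a probable catalytic requirement. Rescue with persistent kinase hyperphosphorylation will support a noncatalytic function. Rescue by an ineligible variant will establish only that the substituted residue is dispensable.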